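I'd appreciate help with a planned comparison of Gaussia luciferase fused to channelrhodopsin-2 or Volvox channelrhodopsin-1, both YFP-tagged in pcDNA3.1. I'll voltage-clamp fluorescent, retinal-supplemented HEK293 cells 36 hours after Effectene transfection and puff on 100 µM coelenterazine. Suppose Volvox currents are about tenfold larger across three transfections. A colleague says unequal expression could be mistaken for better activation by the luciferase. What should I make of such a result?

I would take a reproducible tenfold difference as good evidence that the luciferase activates Volvox channelrhodopsin-1 more effectively. Unequal expression could alter the exact ratio, but it is unlikely to account for the result.

Transient expression certainly varies widely between cells. To explain your finding, though, it would have to favour the Volvox fusion by a large factor in all three transfections, despite the same vector, reagent, timing and selection of fluorescent cells. A difference that large would probably be apparent in the YFP signal. Any built-in bias is also likely to run the other way, because Volvox channelrhodopsin-1 generally reaches the mammalian plasma membrane less well than channelrhodopsin-2 and gives smaller maximal photocurrents.

There is a good mechanistic reason for its advantage. Bioluminescence is dim, so the current depends heavily on how long a channel stays open after absorbing a photon. The Volvox channel closes in roughly 100 ms, against roughly 10–20 ms for channelrhodopsin-2, allowing more open channels to accumulate. Although its absorption peaks in the green, it is broad enough to capture Gaussia's blue emission.

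Report the result as about tenfold larger coelenterazine-evoked currents with the Volvox fusion. To express it as activation efficiency, divide each cell's substrate response by its saturating lamp response at a suitable wavelength. I would expect the advantage to persist, making the Volvox fusion the one to take forward.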